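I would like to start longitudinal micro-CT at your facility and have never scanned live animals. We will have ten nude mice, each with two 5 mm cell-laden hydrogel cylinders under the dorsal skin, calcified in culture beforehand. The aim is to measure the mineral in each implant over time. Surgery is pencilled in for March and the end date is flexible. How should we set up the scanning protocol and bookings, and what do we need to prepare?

Book around whether the gels will get an inducer such as BMP-2. Without one, mineral formed in culture can be largely resorbed from about week 5, so I'd scan within three days of surgery for a baseline, then weekly through week 5. Timing varies with cells and gel, so review each scan and keep later slots provisional. If you need mineral in the explants, plan to harvest by week 3. For lasting mineral, add BMP-2 at implantation and scan at baseline and weeks 2, 4, 6 and 8, with a provisional week 12 booking.

Reserve about four hours per session, allowing 15 to 20 minutes per mouse plus setup, and book training and a trial scan for February.

These are good starting settings, to be fixed after the trial:

- Use about 50 kVp, a 0.5 mm aluminium filter and 35 to 50 µm voxels. Finer voxels add dose and are best saved for explants.
- Aim for roughly 200 mGy or less per scan, since repeated irradiation can affect the cells.
- Induce with 3 to 4% isoflurane and maintain at 1.5 to 2%, with eye lubricant, breathing monitoring and warming throughout, as nude mice chill quickly.
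- Position mice prone, with the implants lightly supported by foam, and scan a hydroxyapatite phantom each session.

There are four things to arrange beforehand:

- Make sure your animal approval covers repeated anaesthesia and irradiation, and complete radiation training.
- Settle housing and transfer now, because immunodeficient mice may not be allowed back into their barrier unit.
- Plan implant sites well apart, away from the spine and preferably behind the ribs to limit breathing blur. Use sutures and ear notches, since metal causes streaks.
- Bring spare calcified and uncalcified gels for the trial, ideally placed in a carcass. This shows whether your mineral is detectable, as the gel itself will look much like soft tissue.

Report total mineral content in mg of hydroxyapatite alongside volume and density at a fixed threshold, because shrinkage alone can raise density. Treat the two implants as paired within each mouse, and consider making one a cell-free control.

Scan every construct before implantation too, so you can balance starting mineral. Finish with high-resolution explant scans and histology, since CT alone cannot distinguish bone from calcified gel.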